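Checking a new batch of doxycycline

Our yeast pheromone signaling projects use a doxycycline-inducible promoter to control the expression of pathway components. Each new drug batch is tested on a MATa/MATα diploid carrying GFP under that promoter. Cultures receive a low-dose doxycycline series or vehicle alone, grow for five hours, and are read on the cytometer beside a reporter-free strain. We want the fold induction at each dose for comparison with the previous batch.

Use the ordinary background-subtracted fold change for this check. Extra correction is needed when pheromone activates the mating pathway, because responding cells shmoo and can accumulate severalfold more reporter under any promoter. These cultures receive no pheromone, and a/α diploids do not mount the mating response, so that source of extra brightness is absent.

1. Run the old and new batches on the same day with identical instrument settings, so that drift cannot look like a difference in potency.
2. Apply the same single-cell gate throughout, because clumps read brighter than individual cells.
3. Subtract the median fluorescence of the matching reporter-free culture from each sample's median to obtain F. This matters most for the dim vehicle sample, where background can dominate the denominator.
4. Calculate F(doxycycline)/F(vehicle) at each dose and report it as fold induction. If the vehicle signal is indistinguishable from background, compare F directly, because the ratio will be unstable.
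5. Compare the two curves across independent cultures, since replicate variation shows whether a difference between batches is meaningful.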